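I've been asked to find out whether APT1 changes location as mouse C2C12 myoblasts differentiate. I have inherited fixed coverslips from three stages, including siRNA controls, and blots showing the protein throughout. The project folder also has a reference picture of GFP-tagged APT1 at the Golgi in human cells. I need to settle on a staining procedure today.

Ordinarily I'd use Triton, but that can leave endogenous APT1 invisible. The reference picture probably reflects its tag, so I should anticipate mitochondria instead.

I'll swap permeabilization for denaturation: 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA (pH 9.0), followed by 5 minutes submerged at 95°C. Then I'll cool, wash out the SDS, block and stain. Other groups' results are mixed, and mouse muscle cells may behave differently. Before comparing stages, I'll test both preparations and see which signal the siRNA abolishes.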